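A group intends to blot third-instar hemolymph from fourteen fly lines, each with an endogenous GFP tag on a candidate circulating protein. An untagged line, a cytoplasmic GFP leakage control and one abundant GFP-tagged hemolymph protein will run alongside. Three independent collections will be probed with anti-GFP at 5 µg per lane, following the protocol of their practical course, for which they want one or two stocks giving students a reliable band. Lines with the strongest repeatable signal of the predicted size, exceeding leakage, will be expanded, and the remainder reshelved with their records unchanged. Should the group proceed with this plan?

Fourteen different proteins will be read through the same GFP tag, so antibody recognition on a denaturing blot should be broadly comparable. The fusions will still differ in more than abundance. Large ones may transfer poorly, some may be cleaved, and others may be lost in a clot during collection. That would trouble me if the aim were to rank true circulating concentrations. But the group wants a band that students can get with the course protocol, and that is the protocol being used. A protein that transfers badly here would also disappoint in class.

The lanes could also differ in how much tissue or hemocyte content escapes during bleeding. The cytoplasmic GFP line gives a measure of that, although an imperfect one, since its expression need not match any candidate's. An occasional torn fat body is unlikely to produce a strong band consistently across three independent collections, and selecting a teaching stock does not require proof of secretion. Cross-reacting bands will appear in the untagged line, while the size requirement keeps free GFP from being mistaken for an intact fusion.

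I wonder about loading, because storage proteins dominate third-instar hemolymph and rise with larval age. At 5 µg, a scarce candidate might be invisible, and one migrating near those proteins might be distorted. Again, either would make a poor classroom stock, and a line sensitive to small staging differences would tend to lose on repeatability. If every candidate came up blank, the abundant tagged protein would distinguish a failed blot from weak candidates.

That leaves the cost of passing over a real circulating protein, perhaps one whose glycosylation shifts it from its predicted size. The line simply returns to the shelf with its record unchanged, so no stock is lost and no false conclusion follows it. Only one or two successes are needed.

The differences I can find are either covered by the controls or are part of what the group wants to select for. They should proceed as planned.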